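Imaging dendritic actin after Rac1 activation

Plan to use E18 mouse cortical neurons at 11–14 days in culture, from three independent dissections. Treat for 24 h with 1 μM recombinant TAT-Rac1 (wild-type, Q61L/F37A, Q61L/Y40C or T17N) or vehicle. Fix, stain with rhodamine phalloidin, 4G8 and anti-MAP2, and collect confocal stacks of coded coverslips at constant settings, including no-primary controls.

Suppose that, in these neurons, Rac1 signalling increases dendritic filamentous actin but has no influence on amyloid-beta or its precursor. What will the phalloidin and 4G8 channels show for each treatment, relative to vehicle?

Let's follow the protein from the medium inwards. TAT carries it into cells, but much stays in endosomes or is degraded, and the escaping fraction must reach membranes to signal well. That limits the size of the response without reversing it. Wild-type Rac1 still needs activation, Q61L stays GTP-loaded, and T17N ties up the exchange factors that activate endogenous Rac1.

We then reach the effectors, where the two active mutants differ. Y40C impairs PAK binding but retains the lamellipodial actin response. F37A impairs that response but retains PAK, which can stabilise filaments through LIM kinase and cofilin. Both therefore have a route to more filamentous actin, although we shouldn't expect equal effects. After aldehyde fixation, phalloidin reports those filaments and ignores monomers.

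Could toxicity imitate this? To dominate the images, it would have to cause appreciable dendritic beading or cell loss. That is unlikely with a clean TAT fusion at 1 μM, and MAP2 would reveal it. All four proteins also carry the same tag, so tag toxicity would not explain differences that follow Rac1 activity.

On the amyloid side, 4G8 recognises a sequence shared by mouse amyloid-beta, its precursor and some fragments. Secreted peptide mostly leaves with the medium, so we mainly see cell-associated precursor and fragments, which are unchanged by assumption. Bright rhodamine could leak into that channel and mimic a rise, but sequential scanning should make this negligible, and phalloidin-stained no-primary controls would expose it.

Relative to vehicle, we expect the clearest dendritic phalloidin increase with Q61L/Y40C, and a weaker, possibly marginal increase with Q61L/F37A. Wild-type should give little change or a slight rise, while T17N should give a fall, or little change if basal activity is low. Within MAP2-positive dendrites, 4G8 should show the same baseline staining as vehicle for all four treatments.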